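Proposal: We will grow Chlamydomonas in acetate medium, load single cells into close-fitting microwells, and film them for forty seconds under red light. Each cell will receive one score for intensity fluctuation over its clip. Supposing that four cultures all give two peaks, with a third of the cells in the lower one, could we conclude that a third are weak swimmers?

Review: Not yet, because a brief observation is being used to assign a lasting identity. Wherever individuals move between states, such a label partly records when they were watched, and every replicate repeats the mistake. Tightly trapped bacteria alternate between vigorous and slow motion. Whether your algae do is only a suspicion, but if so, good swimmers caught in a lull will inflate that third.

Please separate time spent slow from cells that stay slow. Calculate the intensity standard deviation in a sliding window, trying five seconds first, and divide by that of an empty well. If the pooled values have two modes, put a threshold between them and see whether individual cells cross it. Report persistently slow, switching and persistently fast fractions with the observation time, and film longer to see whether the first shrinks. If no cells switch, your original scores will do.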